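# Screening extracts for melanogenesis in B16F10 cells

In mouse B16F10 monoculture, an extract that stimulates melanogenesis can leave Mitf, Tyr and Tyrp1 mRNA unchanged at 72 hours, even when the positive control works. Priming, which here means giving 0.2 nM αMSH together with the extract, lets the same extract raise all three, although that αMSH dose is inactive alone. The primed response can be large, with melanin rising roughly three- to fivefold at higher extract doses. Before calling an extract inactive, retest it with priming or in keratinocyte co-culture.

Either addition is enough to reveal the transcript response. The extract may amplify a keratinocyte signal that αMSH mimics, but this has not been shown. Two weak stimuli could simply be adding up, so report a primed hit as "active with priming".

Treat cells in phenol red-free DMEM with 10% FBS. Include extract doses approaching the non-toxic limit, because low doses can leave cellular melanin unchanged even with priming. Use 20 nM αMSH as the positive control and judge it by Mitf and Tyr, since Tyrp1 may not rise. At 72 hours, calculate fold change as 2^(−ΔΔCt) against β-actin, comparing primed extract with priming alone.

Melanin at 3–5 days offers a workable confirmation. Read the medium at 405 nm, subtracting extract blanks. Dissolve cell pellets in 1 N NaOH with 10% DMSO at 80°C for two hours, read likewise, and normalize to protein.

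For co-culture, seed 1 × 10^6 human HaCaT keratinocytes per well of a six-well plate. Add 2 × 10^5 B16F10 cells after 24 hours, and treat 12 hours later without αMSH. Use target and reference primers that do not amplify human transcripts. Mitf and Tyr may respond only at the top dose.

This false negative is known for one herbal-mineral formulation. Whether it extends to other extracts, pure compounds or human melanocytes is not established. Dependence on priming is shown only for the three transcripts, not for melanin or tyrosinase activity, and cells can enlarge and grow dendrites without it. Plain monoculture remains the right test of whether an extract raises these transcripts by itself.

To check your extract, run qPCR at 72 hours with vehicle, 0.2 nM αMSH, top-dose extract, their combination, and 20 nM αMSH.

- If 20 nM fails, fix the assay.
- If 0.2 nM works alone, lower it.
- If extract works alone, skip priming.
- If extract works only in combination, prime.
- Otherwise, try co-culture.

If you cannot run this check, screen with 0.2 nM αMSH and include a priming-only control.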